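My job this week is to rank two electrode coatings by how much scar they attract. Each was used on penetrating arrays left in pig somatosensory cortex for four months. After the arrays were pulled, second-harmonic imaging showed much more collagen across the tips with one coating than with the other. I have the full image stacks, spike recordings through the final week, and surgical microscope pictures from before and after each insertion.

Before ranking anything, I have to establish whether this collagen grew in response to the implant. The pig's own pia gives a second-harmonic signal and can come out draped over an array. A simple area comparison might therefore rank how much membrane each extraction tore away.

Original pia should carry the vessel pattern photographed before insertion. For each device, I will draw the electrode grid on that picture, trace vessel walls in the stack as seen from the tip side, and flip the trace to superimpose it. I will accept a match only if sliding or turning it worsens the fit, since evidence for this approach is slim.

A match could also mean that those shanks never pierced the surface. Large spikes on their channels, persisting into the final week, would favour displacement during extraction. Quiet channels cannot settle it.

Pial coverage stays out of the coating comparison. Cellular collagen running down from the base without clear vessels counts as probable fibrosis, even alongside pia. The remainder is unresolved, and I will check whether including it changes the ranking.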